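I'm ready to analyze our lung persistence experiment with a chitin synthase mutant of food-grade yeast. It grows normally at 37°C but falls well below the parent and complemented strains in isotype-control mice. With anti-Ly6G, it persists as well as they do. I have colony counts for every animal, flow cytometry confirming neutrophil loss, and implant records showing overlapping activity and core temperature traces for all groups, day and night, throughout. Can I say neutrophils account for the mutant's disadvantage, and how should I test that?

Yes, your design supports that reading, and the standard analysis will do.

Rescue becomes ambiguous when a treatment also cools the animals. Cyclophosphamide, for instance, can take about 1°C off core temperature, sparing a mutant that grows at 37°C but struggles near the nighttime peak of almost 38°C. Your implants show that depleted and control mice were equally warm around the clock. The mutant recovered while facing the same temperatures, so cooling did not cause the recovery and you have no need for a warmed group.

Fit log10 lung burden against strain, antibody and their interaction, treating each mouse as one observation. Within each antibody group, subtract the mutant's mean log10 burden from the parent's. Report how much that deficit shrinks with depletion, along with its confidence interval, and plot the individual animals.

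Show the complemented strain to tie the phenotype to the gene, and include the flow and implant records as supporting data. You can then write that the mutant's reduced persistence depends on neutrophils in this model.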